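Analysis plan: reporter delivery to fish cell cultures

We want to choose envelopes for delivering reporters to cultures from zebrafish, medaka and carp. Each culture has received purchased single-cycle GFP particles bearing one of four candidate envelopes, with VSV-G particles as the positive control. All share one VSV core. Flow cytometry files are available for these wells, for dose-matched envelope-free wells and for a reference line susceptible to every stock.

A culture will be included if any envelope reproducibly exceeds its envelope-free background, because that signal proves the core works there. Passing VSV-G will not be required, since cells can resist its entry route while efficiently admitting another envelope. Cultures negative throughout will be listed as unresolved.

Each envelope's background-corrected titre will be compared with the same stock's titre on the reference line. We will not divide by VSV-G, which would inflate scores wherever it enters poorly. Evidence for such selective resistance covers few lines, so we will repeat any apparent cases.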